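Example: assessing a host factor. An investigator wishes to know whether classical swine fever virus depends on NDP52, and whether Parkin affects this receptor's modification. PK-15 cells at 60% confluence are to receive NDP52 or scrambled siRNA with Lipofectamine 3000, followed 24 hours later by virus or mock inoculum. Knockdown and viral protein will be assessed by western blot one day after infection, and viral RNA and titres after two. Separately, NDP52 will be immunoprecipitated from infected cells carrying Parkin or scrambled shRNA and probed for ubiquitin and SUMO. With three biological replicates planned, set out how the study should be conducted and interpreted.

Your methods come largely from human cells and lytic viruses, so check what transfers. PK-15 cells need siRNAs matched to pig sequences and antibodies that recognise pig proteins, which your knockdown blots will help establish. Classical swine fever virus is usually non-cytopathic, so read titres by immunostaining, and use serum free of bovine pestivirus and its antibodies.

Could silencing simply make the cells sick? That would require cell loss or dysfunction comparable to the fall in virus yield. Partial depletion of NDP52 or Parkin is unlikely to cause this in otherwise healthy cultures, and the scrambled controls share the delivery stress. A viability reading at harvest is enough to check.

The modification blot needs more care, because ubiquitin or SUMO on a binding partner can accompany NDP52 through a native immunoprecipitation. Lyse in hot SDS with N-ethylmaleimide, dilute before adding antibody, include an IgG control, and normalise to recovered NDP52.

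With those details, proceed as planned in approved containment. Confirm knockdown and measure viral protein one day after infection, then measure RNA and titres at two days, checking that knockdown persists. Concordant decreases in healthy cells, reproduced with a second siRNA or reversed by rescue, would show that NDP52 supports infection. Increases would suggest restriction, while no change would argue against dependence only at the depletion achieved. Less ubiquitin or SUMO on NDP52 after verified Parkin knockdown would show that Parkin promotes that modification in infected cells, without proving direct transfer or that the modification controls virus yield.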